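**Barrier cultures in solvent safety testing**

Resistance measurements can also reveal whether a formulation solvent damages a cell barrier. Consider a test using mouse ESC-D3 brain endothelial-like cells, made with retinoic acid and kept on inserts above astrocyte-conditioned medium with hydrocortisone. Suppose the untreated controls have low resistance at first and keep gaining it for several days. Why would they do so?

These cells normally need a week to seal. Resistance is under half its plateau on day 3 and reaches about 400 Ω·cm² by day 7. The reason is unknown. Slowly maturing junctions and gap filling by dividing, epithelial-like cells are both untested suggestions.

Exposure at 48 hours, customary in human stem cell models, would confuse damage with interrupted barrier formation. Grow the cells on collagen IV/fibronectin, which yields about twice the resistance of laminin-511, and feed daily. Apply the solvent around day 7, within days 5–10, once readings are steady above 300 Ω·cm².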